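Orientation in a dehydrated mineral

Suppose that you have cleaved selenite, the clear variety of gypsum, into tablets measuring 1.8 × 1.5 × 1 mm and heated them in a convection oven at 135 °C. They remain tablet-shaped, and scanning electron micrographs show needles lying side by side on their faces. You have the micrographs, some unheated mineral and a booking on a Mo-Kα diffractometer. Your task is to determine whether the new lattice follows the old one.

Diffraction through a millimetre-sized tablet reports mainly on its interior, where bassanite is essentially random however orderly the faces appear. Water escapes near the surface, allowing oriented β-hemihydrate to form in the solid state. Deeper down it apparently stays trapped, dissolving gypsum and precipitating unaligned α-hemihydrate, a form inferred from its habit. Micrographs thus exaggerate the alignment, while X-rays miss what there is.

The decisive move is to grind some selenite to micrometre size before it is heated. Pass it through a 35 µm sieve and give it one hour at 130 °C in an open dish, alongside intact tablets. Weigh both before and after. The converted fraction is the percentage lost divided by 15.7. Losses nearing 20.9% reveal soluble anhydrite, which air rapidly turns back into bassanite. Store everything under dry nitrogen.

Suspend the fine product in absolute ethanol and dry it onto carbon-coated TEM grids. Take electron diffraction patterns promptly, treating about 3,000 electrons/Å² as a working ceiling. Sample several grains and positions, since each pattern covers only a few hundred nanometres. A porous grain that began as one crystal and still diffracts as one supports inheritance, or topotaxy. If weak h0l reflections with odd l vanish, the beam has made insoluble anhydrite. Index any new rings, which may come from CaO.

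For the tablets, collect area-detector frames every 5° around a full turn and calculate pole figures. Also shine light through a still transparent tablet heated for 30 minutes at 100 °C, looking for the cavities and disordered fibres expected from trapped water.

Report your cell setting, because gypsum's chains follow [101] in I2/a or I2/c but [100] in C2/c. They should become bassanite's c-axis, which you can confirm only by also indexing the parent.

The evidence for this picture is narrow. Find the crossover size by measuring graded thicknesses with one technique, and test humid conditions, sealed vessels and other hydrates separately.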